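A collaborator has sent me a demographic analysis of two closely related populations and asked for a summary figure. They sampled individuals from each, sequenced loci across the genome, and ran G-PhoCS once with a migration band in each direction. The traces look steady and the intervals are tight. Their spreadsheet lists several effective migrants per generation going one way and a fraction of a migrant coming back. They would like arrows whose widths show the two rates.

Several migrants per generation is the detail that stops me. Beyond about one, G-PhoCS may give different rates, or swap donor and recipient, on another run of identical data. Near-panmixia probably leaves too little directional information. Steady traces could just mean this chain stayed with one of several explanations, so I cannot trust either arrow yet.

I need at least three chains with distinct seeds, kept separate. In each I will multiply the mutation-scaled rate M by the recipient's θ and divide by four to get Nm.

The boundary is only loosely established, so I should also test our own design. I will simulate sequences with our sizes, divergence time and sampling, under one-way and balanced migration at Nm of 0.01, 0.1, 1, 2 and 10, then fit each repeatedly with our settings. Does the true direction come back? Does balanced migration come out lopsided?

Unequal arrows require agreeing chains and successful simulations. Failing that, I will plot every run, check whether FST is near zero, and caption the figure "high gene flow, precise amount and direction unresolved."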